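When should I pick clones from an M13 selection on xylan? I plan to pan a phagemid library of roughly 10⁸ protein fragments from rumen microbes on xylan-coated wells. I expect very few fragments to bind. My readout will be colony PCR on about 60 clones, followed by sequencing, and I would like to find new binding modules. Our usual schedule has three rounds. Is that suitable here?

The colonies you pick are a tiny sample of a pool in which each round multiplies a binder's share by a limited factor. A rare binder therefore stays invisible until quite late. With T7 on mucin, a fucose-binding clone needs six or more rounds to go from one in 10⁸ to about 10%, averaging at most about 15-fold per round. At a steady 15-fold, three rounds gives one in 30,000, which 60 picks would almost certainly miss.

That rate isn't established for M13 or xylan, so measure yours. Dilute a known xylan-binding clone into insertless phage at several ratios, down to the rarest you need. Use your own panning protocol, check colonies by PCR after every round, and note when the binder reaches about 10%. If it never appears, review coating, washing and elution before screening. A quick rise doesn't prove that unknown modules will match it.

Sequence recurring inserts and test them as purified proteins. I would plan at least six rounds, budget for eight, and add more if the control calls for them.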